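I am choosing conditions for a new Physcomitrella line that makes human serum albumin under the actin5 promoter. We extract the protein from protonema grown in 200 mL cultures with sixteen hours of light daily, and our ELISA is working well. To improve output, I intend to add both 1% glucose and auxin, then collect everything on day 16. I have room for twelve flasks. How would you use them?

I would drop the glucose. By day 16 it could leave you with a tenth or less of the product per gram, and hardly any more moss. Although it induces caulonema just as auxin does, their effects on actin5-driven production are opposite, and combining them could hide a real auxin benefit.

Fill all twelve flasks with sugar-free Knop medium containing microelements and 1 g/L MES at pH 5.5, seeded at about 100 mg dry weight per litre. Keep three as controls. Give the other sets of three 10 µM 1-naphthaleneacetic acid on day 3, 5 or 7.

Record biomass, nitrate and tissue albumin on days 7, 9, 12 and 16. For each date, multiply albumin per gram of fresh tissue by the culture's fresh weight, which accounts for any growth lost to auxin. The highest total sets your treatment and harvest day.

The sugar penalty is not established for every protein. To check it for albumin, run glucose against plain medium later, for all sixteen days, because early samples can look deceptively healthy.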